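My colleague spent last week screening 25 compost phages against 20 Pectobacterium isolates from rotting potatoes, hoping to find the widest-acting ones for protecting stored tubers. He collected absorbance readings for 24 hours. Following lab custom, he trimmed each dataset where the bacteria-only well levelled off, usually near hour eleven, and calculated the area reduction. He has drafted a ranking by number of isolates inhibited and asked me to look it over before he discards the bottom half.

He should keep all the stocks until he has rescored the untrimmed curves. His ranking shows which phages act before the host finishes growing. A phage that clears many isolates at hour fifteen would look the same as one that does nothing, and it would go in the bin.

The main correction needs no new bench work. He should restore the readings and take the area from infection to 24 hours for every well. For each pair, R is the infected area divided by the matching bacteria-only area. An isolate counts towards a phage's range if R is less than 0.8, a working threshold that must sit clear of the spread among his controls. Speed belongs beside that count, expressed as the time at which the running area ratio first goes under 0.8.

He may object that regrowth will hide his fast killers. It seldom should, because the area lost early stays in the total. A culture held back for ten hours still loses roughly half its area.

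Next, he should lay the old and new calls side by side and look at every pair that switches, noting whether it lysed late or lysed early and recovered. Late lysis has been described in only a narrow group of jumbo phages, so this is how he will learn whether his collection does it. Curves still sinking relative to their controls at the end would justify a longer pilot.

He can then shortlist phages that fill one another's gaps, slow ones included, and sequence them promptly to remove any that are temperate. Finally, he should plate dilutions, ideally purified to exclude other inhibitors in the lysate. A hit that gives no plaques in 0.5% top agar deserves another try in 0.3%. Any phage already known to make turbid plaques also merits plating across the panel, since liquid screening can overlook it.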